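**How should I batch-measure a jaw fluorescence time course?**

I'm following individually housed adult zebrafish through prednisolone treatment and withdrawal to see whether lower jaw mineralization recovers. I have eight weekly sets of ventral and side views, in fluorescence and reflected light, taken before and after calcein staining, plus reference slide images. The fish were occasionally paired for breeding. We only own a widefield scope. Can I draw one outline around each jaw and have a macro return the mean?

**Accepted answer**

That outline would include stained skin. Each side of the adult jaw bears a disc and a row of breeding tubercles, little keratinized spikes whose dead cap cells let calcein in. A patch can shed its caps and go dark within a day, especially after spawning, and won't stain again for 7–14 days. That could look just like the loss and recovery you're testing for. Because the contribution keeps changing, subtracting background, week one or the prestaining image won't remove it.

With widefield data, exclude it by position:

1. Align each fish's images across all eight weeks using anatomical landmarks.
2. Mark the tubercles at every session, in females as well as males. Use reflected light alongside fluorescence, and look for protruding cones in your side views.
3. Merge those maps into one exclusion mask per fish. **Any spot occupied by tubercles in any week stays excluded in every week, stained or not.** This is the crucial step, because a freshly shed patch looks deceptively clean.
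4. Widen the mask to where the glow fades.
5. Choose a fixed bone region and a background region, both outside it.
6. Have the macro calculate F = (mean bone − mean background) / mean reference. Weekly uptake is poststaining F minus prestaining F.
7. Measure the tubercles separately and plot both traces with your spawning dates. Suspect leftover contamination if the bone trace follows the tubercles, falls suddenly on one side, or rebounds over a week or two.

If no usable bone remains, you'll need to borrow a confocal and remove the epidermis from stacks before projecting them.

The tubercles' share of jaw brightness isn't established, and the timing rests on limited observation. Compare masked with unmasked values in a few fish, locate the dye in endpoint cryosections, and check your conclusion by micro-CT or histology.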